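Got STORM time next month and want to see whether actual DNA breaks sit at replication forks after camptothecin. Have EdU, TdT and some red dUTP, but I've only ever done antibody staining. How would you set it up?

I'd pulse with EdU, label breaks with a long, dye-rich TdT reaction after fixation, and do the click reaction last, because copper can nick DNA and create false signal. A one hour apoptosis TUNEL recipe can miss individual breaks, probably because TdT adds natural dNTPs much faster than dye-dUTP, leaving some tails dark.

Grow cells on #1.5H coverslips and give 10 µM EdU for 15 minutes, adding 1 µM camptothecin for the last 10. Pre-extract briefly with 0.5% Triton in CSK buffer, fix in 4% formaldehyde for 10 minutes and wash. Label for 12 hours at 37 °C in a dark, thoroughly humidified chamber, using 100 µL of TdT in its cobalt buffer with 50 µM dye-dUTP and 10 µM total natural dNTPs, then wash, block and click.

Check which red dye you have. AF647 dUTP pairs well with CF568 azide, imaged far red first in glucose oxidase/MEA buffer. If yours blinks poorly, use BrdUTP with an antibody that doesn't recognise EdU, or biotin dUTP with AF647 streptavidin.

Camptothecin leaves Top1 covalently attached to 3′ ends, which blocks TdT, so you will mainly see processed or secondary breaks. Include a 60 minute treatment too. TdT also labels nicks and Okazaki fragment ends, so untreated S phase cells are your essential comparison. Add no-TdT and DNase controls, plus aphidicolin pretreatment (after the EdU pulse) to test replication dependence.

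Pilot everything on a confocal first. The best conditions for your dye are uncertain, so vary time and dNTPs until counts level off with low no-TdT background. For STORM, register channels with TetraSpeck beads and compare cross-correlation against randomised positions within replicating regions, since dense signals overlap by chance.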